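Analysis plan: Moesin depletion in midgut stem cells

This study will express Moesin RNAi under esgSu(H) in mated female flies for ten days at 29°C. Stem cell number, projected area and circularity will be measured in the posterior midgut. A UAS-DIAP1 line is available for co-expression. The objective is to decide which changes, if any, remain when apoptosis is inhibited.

Scoring the co-expressing cells against driver-only controls could report DIAP1's effect as a lasting Moesin phenotype. Under these driver and temperature conditions, one DIAP1 line is known to enlarge stem cells unaided, and larger cells have more convoluted outlines irrespective of DIAP1.

We will therefore induce and image four age-matched groups together: driver only, RNAi, our DIAP1 line alone, and RNAi with that line. A raised frequency of large cells with DIAP1 alone will show that our line changes the baseline.

The primary size contrast will be RNAi with DIAP1 versus DIAP1 alone. Additional enlargement will support persistence. Comparable enlargement will be recorded as undecided, since DIAP1 might have substituted its own effect for the knockdown's.

Circularity will be compared across genotypes in all cells and in those above 50 µm². Areas within that subset will be displayed, because the threshold does not ensure equal sizes.

Counts will be read conventionally if DIAP1 alone leaves them unaffected. Every claim of persistent morphology will rest on the DIAP1-only reference.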